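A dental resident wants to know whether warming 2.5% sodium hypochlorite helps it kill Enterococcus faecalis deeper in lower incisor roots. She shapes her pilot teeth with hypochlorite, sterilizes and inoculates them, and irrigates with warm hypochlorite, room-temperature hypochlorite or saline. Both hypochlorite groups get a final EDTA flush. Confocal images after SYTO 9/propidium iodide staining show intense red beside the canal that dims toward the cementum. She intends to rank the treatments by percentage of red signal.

**Question 1. Why might her ranking be wrong?**

Some of the red may belong to the tooth. Hypochlorite attacks collagen, more destructively when paired with EDTA, and the weakened matrix probably traps dye. Even bacteria-free dentin can then display what looks like a killing gradient, raising the red percentage most near the canal. Washing and thiosulfate cannot repair the structure, and her saline group lacks the treatment damage needed for a correction. This effect rests mainly on one group's descriptive observations, so she must establish its size herself.

**Question 2. How should she redesign the experiment?**

She should reserve hypochlorite for the treatment alone. Preparation should consist of shaping under saline, sonic activation of 17% EDTA for the minimum time she finds will open tubules, and an ultrapure water wash.

Besides untreated roots with and without bacteria, she needs sterile roots taken through every complete regimen, including warming. These reveal background when microscope settings, depths and levels are matched. Under high magnification, she should score cells within tubules while ignoring glowing matrix and tubule outlines, confirming that sterile roots score near zero. If that proves impossible, she should declare the images confounded and measure killing by culture.

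**Question 3. What should she then measure and report?**

For coronal, middle and apical cross-sections, eradication area equals the area enclosed by the boundary of dead bacteria minus the lumen. The corresponding green area in infected controls gives colonization. Areas are preferable to a single depth because sclerosis makes penetration uneven.

Next, she should divide each section into 16 equal wedges and calculate the proportion of readable wedges that retain green cells where the irrigant reached.

Her models should include treatment, root level, sclerosis grade and a random tooth intercept, with skewed areas log-transformed and wedge counts treated as beta-binomial. Comparisons belong within levels, since coronal areas can be roughly triple apical ones. She should report extent alongside survival, noting that both measures are still exploratory.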